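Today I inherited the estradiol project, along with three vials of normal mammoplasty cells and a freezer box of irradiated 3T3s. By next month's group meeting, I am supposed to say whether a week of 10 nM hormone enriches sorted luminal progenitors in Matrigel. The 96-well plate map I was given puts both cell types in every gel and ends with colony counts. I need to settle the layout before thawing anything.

I am redrawing the map with 50,000 progenitors alone per gel, dense enough to persist. The 3T3s would enrich progenitors even in vehicle, potentially shrinking a twofold estradiol effect to very little. Because support is thin and other labs' experience is mixed, I'll check using density-matched feeder wells.

I'll judge responsiveness from PGR, GREB1, H19 and ESR1 jointly at 24 hours, possibly again after the treatment week. I expect PGR to increase, but static PGR and TFF1 alone won't make me discard a culture.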